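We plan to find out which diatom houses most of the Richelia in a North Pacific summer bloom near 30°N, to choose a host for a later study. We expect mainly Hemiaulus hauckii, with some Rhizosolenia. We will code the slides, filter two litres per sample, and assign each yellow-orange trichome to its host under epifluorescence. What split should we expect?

Mistaking one host for the other is an obvious concern, but their shapes are quite distinct. Notice instead that you are comparing groups through one signal that they may not give equally. Whichever group lacks it seems to lack the thing itself. Some peptide fibrils are wrongly judged to have no β-sheets because their X-ray pattern omits the customary peak, possibly through different packing.

Your signal is orange light, and the hosts are known to differ. Richelia shows orange on filters in Rhizosolenia, but in these H. hauckii blooms it can be purely red and hidden altogether. Your split may therefore favour Rhizosolenia overwhelmingly, and lead you to choose the minor host.

Keep the direct count for Rhizosolenia, but use the filters only to obtain cells per litre for H. hauckii. Collect it alive with a gentle tow, count cells on glass, and press the coverslip until the contents can be teased apart. Score trichomes bearing terminal heterocysts, red ones included. Nearly all hosts may be occupied, with about two heterocysts each, but measure both figures yourself. Multiply them by host abundance before comparing heterocysts per litre between the two diatoms.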